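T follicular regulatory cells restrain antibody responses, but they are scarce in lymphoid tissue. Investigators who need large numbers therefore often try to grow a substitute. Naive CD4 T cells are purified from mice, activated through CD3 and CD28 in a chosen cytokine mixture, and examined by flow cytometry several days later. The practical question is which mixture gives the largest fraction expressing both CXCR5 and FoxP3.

Because the starting cells are naive, all their FoxP3 must be induced in culture, and such FoxP3 is easily lost. IL-6 and IL-21, although tolerated by Tregs taken from immunised mice, nearly eliminate it here. IL-2 blockade also reduces it. Neither treatment is needed to obtain CXCR5, which TGF-β itself induces.

Use wells coated with 2 µg/mL each of anti-CD3 and anti-CD28, in a flat-bottom 96-well plate. Each receives 4×10⁴ cells in 200 µL complete RPMI, supplemented only with TGF-β, anti-IFN-γ and anti-IL-4. Reasonable doses from which to titrate are 5 ng/mL for the cytokine and 10 µg/mL per antibody. TGF-β must be present from the outset, as a day's delay yields FoxP3 with hardly any CXCR5. Rely on the IL-2 that the cells secrete, since more favours ordinary Tregs.

Harvest the original wells at 3.5 days, because CXCR5 lags behind FoxP3. About two cells in five should express both, although this benchmark has a single laboratory behind it and should be verified locally by intracellular staining.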